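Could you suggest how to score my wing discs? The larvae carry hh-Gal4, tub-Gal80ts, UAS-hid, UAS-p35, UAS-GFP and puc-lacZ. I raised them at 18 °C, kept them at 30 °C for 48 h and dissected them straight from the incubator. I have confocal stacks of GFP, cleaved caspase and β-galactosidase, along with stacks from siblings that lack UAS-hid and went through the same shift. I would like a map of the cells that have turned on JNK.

Most people would start by overlaying the channels and marking the nuclei with more β-galactosidase than the controls. For your discs, that is the right approach.

A long induction misleads when hid is allowed to kill. Cells far into apoptosis lose the reporter, probably through the death process itself, so survivors seem to be the only responders. Such experiments call for about 6 h of induction and 6 h of recovery. Your cells also express p35, which blocks their death, and these undead cells retain reporter expression. Two days is also ample time for a reporter that lags by hours, so use the stacks you have.

1. Confirm that the experimental and sibling discs were stained alike and imaged with the same settings.
2. Outline the driver domain from GFP, without looking at the reporter channel.
3. Measure nuclear β-galactosidase in matching regions of the siblings to set a baseline. Leave out the stalk and peripodial cells that normally express puc.
4. Mark the nuclei above that baseline in the hid discs, working through single optical sections so that overlapping cells are not confused.
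5. Record whether each marked cell lies inside or outside the GFP domain, and record its caspase staining separately. Undead cells can stain with cleaved caspase antibodies, so do not count that staining inside the domain as death. Any apoptotic cells outside it lack p35, and a blank reporter in those few cells is uninformative.
6. Calculate the fraction of positive nuclei in each region, and compare genotypes with each disc as one observation.

Present the result as a map of JNK reporter activity in and around undead tissue. You do not need a shorter pulse or a recovery period.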